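A plate crowded with colonies can still lack many of the synthetic DNA designs that were cloned onto it, even if they began at equal abundance and length. The reason is unresolved, and further picking recovers few of the missing ones.

Draft bacterial genomes made from short, unpaired reads often lack many tRNA genes, because the repeats containing them drop out of the assembly at any depth. In each case, what went in is a poor forecast of what comes out.

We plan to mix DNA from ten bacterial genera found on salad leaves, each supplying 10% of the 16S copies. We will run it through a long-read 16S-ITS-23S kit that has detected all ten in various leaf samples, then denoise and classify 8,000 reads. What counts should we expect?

Predicting 800 apiece assumes that every sequence survives processing equally. Where survival differs, losers stay underrepresented however long we sample.

- The ten genera match the designs or genes.
- Amplification and analysis match cloning or assembly.
- Extra reads match extra colonies or coverage.

Some genera may therefore read low and inflate the rest, and we could wrongly blame our pipetting. The comparison cannot say which, or how badly.

With long-read 16S-ITS-23S profiling, a genus at 10% can yield no reads at all, although the kit detects it in other samples. The cause is unknown and laboratories get mixed results, so use this run as a check that all ten appear. If one is missing, classify the reads before filtering and denoising, then test the same DNA by short-read 16S sequencing. In real samples, assign no ceiling to a zero on the strength of depth or positives elsewhere.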